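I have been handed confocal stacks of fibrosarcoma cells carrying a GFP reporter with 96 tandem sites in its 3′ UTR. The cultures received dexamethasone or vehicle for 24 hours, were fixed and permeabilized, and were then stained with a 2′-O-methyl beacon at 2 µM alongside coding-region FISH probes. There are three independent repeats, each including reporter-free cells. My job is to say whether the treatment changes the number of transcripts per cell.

A hasty count from flattened images would merge spots at different depths and understate the richest cells, so I will work in three dimensions.

Does the 2 µM matter? When beacons like these are electroporated into living cells at that concentration, they can raise the target's mRNA and protein by the next day in some lines, probably by stabilizing the transcript. That requires a cell that is still making and degrading RNA. These cells were fixed before they met the probe, so their transcript numbers were already set. I need no dose series for expression effects and can count as usual.

1. I will segment the cells and set detection thresholds using the reporter-free controls, keeping them identical between treatments.
2. I will detect spots independently in each channel and match them. Matched/FISH spots will show how much the beacon finds, and matched/beacon spots how much of its signal is confirmed.
3. I will average FISH counts per cell within each culture, then report the dexamethasone/vehicle ratio with its uncertainty across the three repeats.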